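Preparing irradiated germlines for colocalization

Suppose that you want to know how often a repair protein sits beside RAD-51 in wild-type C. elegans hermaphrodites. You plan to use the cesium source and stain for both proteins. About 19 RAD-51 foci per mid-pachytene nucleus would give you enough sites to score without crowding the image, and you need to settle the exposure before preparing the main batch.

1. Measure your focus yield before choosing the dose. Set up N2 groups for 0, 10 and 30 Gy. Across 10 to 30 Gy, mid-pachytene nuclei gain roughly 0.7 foci per Gy at one hour, but results vary among labs, so your counts take priority. The standard 2.3 breaks per nucleus per Gy would suggest about 8 Gy for this job, yet even 10 Gy gives only about twelve foci.

2. Irradiate 22 to 24 hours after L4 and fix one hour later. The yield may not hold at other ages or intervals.

3. Stain the groups together, using the antibody intended for the main batch. This keeps staining differences from distorting the slope.

4. Image about six gonads per dose as three-dimensional stacks with 0.2 micrometer steps, and deconvolve them. This helps separate neighboring foci.

5. Count only mid-pachytene nuclei, since premeiotic and late pachytene nuclei would pull the average down. Score a merged track as its length divided by the mean single-focus diameter, so that several foci are not counted as one.

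6. Record the results as foci, never as breaks. The gap between prediction and count could arise in break formation, repair or detection, and none of these explanations is proven.

7. Stay at or below 30 Gy if the scored sites should have their usual distribution. About four fifths of foci normally occupy the chromosome arms. At 60 Gy that share drops to two thirds, which is an even spread.

8. Fit a line to your counts and choose the exposure. With a slope close to 0.7, start from dose in Gy ≈ (target foci − 5) / 0.7, where the 5 allows for endogenous foci. For 19 foci, that means 20 Gy. With a different slope, use the dose at which your own line reaches 19.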